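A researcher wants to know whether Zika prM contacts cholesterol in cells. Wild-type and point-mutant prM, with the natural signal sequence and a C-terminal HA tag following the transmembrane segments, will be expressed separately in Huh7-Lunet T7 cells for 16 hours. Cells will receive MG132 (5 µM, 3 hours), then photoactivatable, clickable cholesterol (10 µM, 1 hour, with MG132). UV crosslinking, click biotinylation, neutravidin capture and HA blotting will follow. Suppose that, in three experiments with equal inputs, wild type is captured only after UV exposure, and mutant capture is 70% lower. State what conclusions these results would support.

Capture of HA-tagged prM requires a link to biotin, supplied here by crosslinking to the cholesterol probe and then clicking. The absence of capture without UV argues against prM simply sticking to the beads or being labelled directly by the click reagents. Equal inputs exclude lower mutant abundance as the explanation for the difference.

One concern is that a membrane protein can be labelled by sterol that merely lies beside it. This limits any claim of a specific binding pocket, but it still counts as contact. The mutant has the same transmembrane segments apart from the substitution, so a 70% fall suggests that much of the labelling depends on that residue or the structure it supports. The loss could reflect weaker binding, altered helix packing or removal of a favoured crosslinking partner.

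A second concern is that MG132 could preserve misfolded or uninserted mutant protein, which would count towards input while meeting little probe. To explain the entire difference, about 70% of the mutant would have to be inaccessible while wild type remained accessible. That is a large defect for a point mutant with its natural signal sequence, given only four hours of proteasome inhibition after 16 hours of expression. It is not the likeliest explanation unless the substitution disrupts membrane insertion, which membrane fractionation and normal glycosylation would check.

The results would support the conclusion that prM comes into close, most likely direct, contact with the cholesterol analogue in these cells, and that the mutation substantially reduces this labelling. They would be consistent with the residue contributing to cholesterol association. They would not establish a 70% loss of affinity, a defined binding site or a role in infection. Competition with unmodified cholesterol would strengthen the further claim of specific binding.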